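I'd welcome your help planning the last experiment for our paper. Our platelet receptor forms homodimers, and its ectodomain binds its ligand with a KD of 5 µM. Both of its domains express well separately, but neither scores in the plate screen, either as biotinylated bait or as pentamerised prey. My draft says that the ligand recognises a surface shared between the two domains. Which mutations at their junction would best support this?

Hold the mutations and test both domains by surface plasmon resonance first. A homodimer's isolated domain can fail in both plate orientations yet retain roughly intact affinity on a chip, though how often is unknown.

Capture equal molar amounts of each domain, the ectodomain and a tag-only reference. Inject freshly gel-filtered monomeric ligand from 0.5 to 50 µM, and compare KD values from the reference-subtracted plateaus. Specific, saturable binding near the ectodomain's affinity places the main site in that domain. Until then, write only that the plate assay detected no binding.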